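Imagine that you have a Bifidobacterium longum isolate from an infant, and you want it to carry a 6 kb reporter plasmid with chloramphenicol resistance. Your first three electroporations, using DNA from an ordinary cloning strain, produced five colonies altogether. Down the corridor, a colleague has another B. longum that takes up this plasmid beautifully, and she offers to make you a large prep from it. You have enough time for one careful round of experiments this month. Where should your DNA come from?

Put the verified construct into dam⁻ dcm⁻ E. coli and purify it from there. That is your default, because ordinary cloning strains methylate DNA, and so may your colleague's strain. Surely her version gives some protection? You cannot assume so. Restriction systems differ within a species, and mismatched methylation can perform worse than none. The likely explanation is that it leaves your recipient's sites exposed while attracting enzymes that cut methylated DNA. That is an inference, and the penalty's size and frequency remain uncertain.

If you own a restriction-deficient derivative of your exact isolate with its methylation intact, use that as the donor instead. The gain can be a hundredfold or more, though it will vary, and your wild-type recipient stays unedited.

Now grow the recipient anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill it, wash twice in cold 10% glycerol, and concentrate 75-fold. Ice 100 µL of cells for 15 minutes with 0.5–1.5 µg of unmethylated plasmid, or 250 ng of matched plasmid. Pulse for about 5 ms in a 1 mm cuvette, starting at 1.5 kV. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, then select on 10 µg/mL chloramphenicol for two to three days. Expect to tune these conditions.

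To judge her offer, give one batch of your isolate equal masses from each source, in triplicate, including unmethylated and no-DNA controls. Efficiency is colonies divided by the product of micrograms and fraction plated. Accept her prep only if it beats the unmethylated one.

If yields stay low, remove recognition sites from the plasmid, or build a donor by placing early stop codons in your isolate's restriction endonuclease genes. Spare the methyltransferase and specificity genes, and target enzymes whose sites your plasmid carries. Finally, source matters less without active restriction, and it never fixes an incompatible replicon.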